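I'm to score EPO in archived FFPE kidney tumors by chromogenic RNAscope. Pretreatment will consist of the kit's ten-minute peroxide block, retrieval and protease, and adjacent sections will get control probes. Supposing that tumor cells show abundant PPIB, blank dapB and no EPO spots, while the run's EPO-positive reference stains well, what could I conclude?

The obvious worry is RNA decay in storage, but abundant PPIB would answer that. I also notice a reactive chemical applied before labeling. Such an order can reflect a mistaken belief that bound labels are frail, when anchored structures are often durable, and it loses information if the bare target suffers instead. Alkaline peroxide photobleaching is such a case: done early, it impairs staining, probably by degrading RNA, so it belongs after AMP3 and before HRP in fluorescent assays.

My only peroxide, however, is the kit's own block, which quenches tissue peroxidase and is meant for pretreatment. There is no alkaline photobleach here. I'll keep the standard order and, given that result, report EPO as undetectable in the sampled tumor cells.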